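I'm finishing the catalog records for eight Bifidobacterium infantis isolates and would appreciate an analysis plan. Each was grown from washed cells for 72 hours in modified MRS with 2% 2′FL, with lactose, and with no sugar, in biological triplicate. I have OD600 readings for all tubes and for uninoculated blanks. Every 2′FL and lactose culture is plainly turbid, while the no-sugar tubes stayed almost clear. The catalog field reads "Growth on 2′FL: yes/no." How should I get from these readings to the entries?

Your existing readings are enough, and the ordinary comparison with the no-sugar control is the right analysis. Using only 2% becomes a problem when final OD is used to rank strains or call them weak or moderate, because yield can be higher at lower concentrations. Your field asks only whether growth occurs, and your cultures clearly grew. A higher yield at some other concentration would leave every answer unchanged, so you do not need a concentration series.

1. Check that the uninoculated blanks stayed clear and that your routine purity checks passed.
2. Subtract the matching medium blank from every reading. If you diluted dense samples to read them, multiply the corrected value by the dilution factor.
3. For each isolate, calculate the mean and standard deviation of the three biological replicates in each condition.
4. Confirm that the lactose readings show good growth. This establishes that the inoculum was viable and the medium and incubation were suitable.
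5. Calculate net growth as the mean corrected OD on 2′FL minus the mean corrected OD without sugar. This allows for any growth supported by the basal broth or carried-over nutrients.
6. Check that each 2′FL replicate lies clearly above its control, well beyond the scatter among replicates, and meets the catalog's positivity criterion if it has one. From your description, all eight should qualify.
7. Enter "yes" for each isolate that passes, and archive the individual readings with its record.

In the notes, write: "Growth exceeded the no-sugar control in modified MRS with 2% (w/v) 2′FL after 72 hours in three biological replicates." That tells future users exactly what was tested, and you can complete the records without further culturing.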